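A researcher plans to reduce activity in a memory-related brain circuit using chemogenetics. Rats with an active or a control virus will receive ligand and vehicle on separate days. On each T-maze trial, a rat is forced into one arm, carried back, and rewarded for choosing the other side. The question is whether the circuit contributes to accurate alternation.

**1. The usual design wipes a stationary maze between runs, yet can miss a deficit. Why?**

Wiping reduces odor while leaving each arm's look and feel intact. A partly impaired rat can alternate using those features and appear normal.

**2. What should the design include from the beginning?**

It should add a rotated condition, practiced for at least four drug-free sessions after standard training. Between sample and choice, remove the rat and turn a symmetrical cross maze 90° or 180°, with unpredictable angle and direction. Keep the start at the room's south and the block at north, and reward the room location opposite the sample. Match delay and handling across conditions. This makes all intramaze cues unreliable. Body turns are already a poor strategy for rats carried between runs.

**3. How should a deficit seen only with rotation be interpreted?**

It should be read cautiously. Verify that controls remain well above chance, and test the virus-by-drug-by-task interaction before claiming specificity. Supporting evidence is sparse, rotation may merely increase difficulty, and directional cues survive it.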